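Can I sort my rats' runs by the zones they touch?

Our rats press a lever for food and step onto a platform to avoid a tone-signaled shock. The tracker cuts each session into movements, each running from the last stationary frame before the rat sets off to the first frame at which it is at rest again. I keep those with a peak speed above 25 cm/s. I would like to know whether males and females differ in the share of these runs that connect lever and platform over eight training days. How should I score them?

Most people would label each run by the zones occupied between its first and last frames, and that is the right choice for your data.

Such labels mislead when a bout starts and ends at the crossings of a high speed threshold. The bout may then hold only the fast middle of a trip, and you need about a second of track on each side to recover the origin and destination. Your runs extend from rest to rest. The 25 cm/s criterion selects runs without trimming them, so both ends are already included. Adding track could pull in part of the next movement.

Label each run as platform, lever, both or neither. Fit a multilevel multinomial model with sex, day and their interaction, giving each rat its own intercept and day slope. Then compare the predicted probability of “both” between the sexes, since coefficients can mislead if the reference category is rare in one sex. To separate runs to safety from returns to food, also record which zone came first.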